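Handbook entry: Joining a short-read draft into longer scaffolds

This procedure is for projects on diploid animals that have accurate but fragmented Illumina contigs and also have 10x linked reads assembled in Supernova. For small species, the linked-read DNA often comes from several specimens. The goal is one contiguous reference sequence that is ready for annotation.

1. Build the guide from one individual, export it as pseudohap2, and keep one pseudo-haplotype. Megabubbles exports contain both haplotypes, and pooling probably adds redundancy. Scaffolding can copy this into clean contigs, falsely duplicating many or most complete BUSCOs.
2. Check the guide for duplicated BUSCOs, half-depth regions, and length above a single-individual k-mer estimate, because pseudo-haplotypes can retain extra alleles.
3. If these indicate leftover alleles, run Purge Haplotigs and recheck before scaffolding.
4. Repeat BUSCO afterward to catch imported copies.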